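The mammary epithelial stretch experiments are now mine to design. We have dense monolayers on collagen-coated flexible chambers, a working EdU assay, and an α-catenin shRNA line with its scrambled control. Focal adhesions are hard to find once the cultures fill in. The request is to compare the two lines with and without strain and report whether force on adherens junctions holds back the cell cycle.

That comparison alone could miss a real brake. The membrane pulls through matrix attachments, however faint they look, and can switch on focal adhesion kinase (FAK). Its growth signal could leave my scrambled cells apparently indifferent to strain.

I will therefore compare both lines under FAK inhibition, alongside parental cells given vehicle or inhibitor. Every condition gets a static and a stretched chamber. I will start PF-573228 at 10 µM, two hours ahead, and maintain it through eight hours at 20% strain, with EdU for the final two. Static partners get identical exposure.

My readout is the stretched EdU fraction over the static fraction, compared as logs across four or more independent runs. A hidden brake would give about one in vehicle, less than one with the drug, and about one again with drug plus α-catenin shRNA.

Reports from other groups are inconsistent, and mammary cells might respond in the opposite direction. I will check basal phospho-Tyr925 FAK for a stretch-induced rise that the drug removes, then confirm any effect with an independent FAK block.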